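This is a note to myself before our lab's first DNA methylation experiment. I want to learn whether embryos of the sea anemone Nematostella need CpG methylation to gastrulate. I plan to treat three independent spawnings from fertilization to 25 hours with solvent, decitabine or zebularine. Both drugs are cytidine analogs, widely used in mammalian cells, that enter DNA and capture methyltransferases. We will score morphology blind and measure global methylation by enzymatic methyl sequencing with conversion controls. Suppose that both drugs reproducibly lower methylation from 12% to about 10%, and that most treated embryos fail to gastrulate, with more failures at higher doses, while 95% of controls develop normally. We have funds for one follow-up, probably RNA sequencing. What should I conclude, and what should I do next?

Two drugs, a dose response and three spawnings make the gastrulation failure convincing as a drug effect. Poor eggs or solvent are unlikely causes when 95% of controls develop normally, and blind scoring limits observer bias. Conversion controls and reproducibility likewise argue that the methylation drop is real.

Yet about five sixths of the methylation remains. A small average loss could conceal large losses at critical sites or in a few cells, so methylation is not excluded. But the way these drugs work offers another explanation. Each captured methyltransferase becomes a bulky protein attached to DNA, which can stall replication and cause breaks. Rapidly dividing embryos could fail to gastrulate from those lesions even if methylation were dispensable.

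Agreement between the drugs does not answer this, because they share that chemistry. Higher doses increase both lesions and demethylation, so the dose response cannot separate them either. Severe failure alongside slight demethylation makes toxicity the likelier reading, although it is unproven. RNA sequencing would compare arrested embryos with gastrulae and find many differences under either explanation. Even a damage signature would leave the need for methylation undecided.

The useful follow-up must remove methylation without trapping enzyme on DNA. Knocking down DNMT1 could do so, but maternally supplied protein may outlast the relevant period. A non-nucleoside, noncovalent inhibitor such as GSK3685032 would act on that protein too. Its activity is known for mammalian DNMT1, so its effectiveness in these embryos has to be measured.

The present conclusion is that these analogs disrupt gastrulation, with the requirement for methylation unresolved. The remaining funds should go to the noncovalent inhibitor instead of RNA sequencing, using the same blind scoring and methylation assay at doses that push methylation well below 10%. Normal gastrulation despite that deeper loss would strongly implicate analog toxicity and show that the lost methylation is dispensable for this step. Failure that tracks the loss would support a requirement, whereas unchanged methylation would mean that the question had not been tested.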